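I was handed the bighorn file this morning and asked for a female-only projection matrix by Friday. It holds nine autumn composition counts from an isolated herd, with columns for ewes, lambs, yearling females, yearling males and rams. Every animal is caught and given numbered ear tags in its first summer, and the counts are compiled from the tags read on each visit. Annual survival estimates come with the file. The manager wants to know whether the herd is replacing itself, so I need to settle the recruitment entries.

These sheep were all tagged as lambs, so every age in the counts is known. When observers classify by appearance, a varying share of yearlings of both sexes gets recorded as ewes. With such data I would pool all yearlings into the denominator, then apply the ratio to adult females plus twice the yearling females. Here the tags keep yearlings out of the ewe column, leaving nothing to correct. I will use lambs per adult ewe, halve it for female lambs, and apply it to the adults alive at the same census.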